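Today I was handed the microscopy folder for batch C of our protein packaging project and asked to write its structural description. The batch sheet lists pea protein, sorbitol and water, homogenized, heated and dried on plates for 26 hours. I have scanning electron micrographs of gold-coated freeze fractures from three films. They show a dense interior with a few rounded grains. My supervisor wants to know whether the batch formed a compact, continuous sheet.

Rounded features and a long drying time make me pause. In a film cast from a wax emulsion, I could see exactly this while missing wax-rich bands at the top and underside. The microscope mainly reports the contours of the break, and two different materials can share those contours. For that kind of film, I would dye the lipid, look at sections under a light microscope and check each face.

But batch C contains just protein, sorbitol and water. Nobody added wax or oil, so there is no emulsified lipid to migrate, and recasting with a fat stain would serve no purpose. The grains may be protein aggregates, though I needn't identify them to answer the question. Pores, cracks and splits are all matters of shape, which these images show well.

I'll do the normal assessment, then. I'll follow each section from one face to the other, check several fields per film and select a typical view. If they all agree, I'll write: "The films had a compact, continuous cross-section with occasional rounded grains."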